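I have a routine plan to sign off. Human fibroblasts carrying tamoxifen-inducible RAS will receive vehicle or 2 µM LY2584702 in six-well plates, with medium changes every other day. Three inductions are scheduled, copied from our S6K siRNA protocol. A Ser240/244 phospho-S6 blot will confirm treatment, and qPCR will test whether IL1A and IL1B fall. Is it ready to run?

The handling looks ordinary, but the replication was chosen for taking a protein away, and we're now only blocking its active site. Those operations can have effects of quite different sizes. A check on one substrate won't reveal the difference, since it can succeed completely while the endpoint hardly responds.

I can picture us with a perfect blot, three noisy qPCR comparisons and a slide saying that S6K doesn't control these genes. That would be wrong. In RAS-induced senescence, depleting either kinase brings cytokines down while leaving phospho-S6 much as it was. LY2584702 takes phospho-S6 down and trims IL1A and IL1B only a little. The reason is open, but I have to plan for the smaller effect.

I'll return the plan with the three inductions relabelled as the start of a pilot, each split between vehicle and drug. Combined S6K1/2 knockdown and 25 nM Torin1 go in as positive controls. Lacking a figure for the drug, I'll assume 20%, or 0.32 cycles. The full run then needs about 9.5(s/0.32)² + 3 pairs, where s is the standard deviation of the paired ΔCt differences. If s were 0.4, I would sign off on 18.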